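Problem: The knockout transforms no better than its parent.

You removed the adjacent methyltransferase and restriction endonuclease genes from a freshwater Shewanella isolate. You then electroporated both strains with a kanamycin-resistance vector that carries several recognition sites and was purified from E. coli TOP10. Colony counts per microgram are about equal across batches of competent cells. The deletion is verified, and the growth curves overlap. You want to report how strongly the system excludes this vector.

Possible cause: Removing the methyltransferase can switch on a silenced methylation-dependent (Type IV) nuclease. TOP10 plasmid carries Dcm methylation, so the knockout may destroy it by a new route, hiding the loss of a strong barrier. Sequencing and growth cannot exclude this, since no extra mutation is needed and the knockout's chromosome lacks the targeted mark. Its frequency is unknown, so check your strain.

Remedy:

1. Most importantly, build a mutant with only the endonuclease inactivated and methylation preserved.

2. Purify the vector from TOP10, the parent and the full knockout. Transform all three Shewanella strains with each preparation. Add vector from methylation-deficient E. coli if available.

3. Using vector with unprotected sites, calculate fold restriction as transformants per microgram in the endonuclease-only mutant divided by that in the parent. Compute intervals on log efficiencies. Parent-derived vector should give a ratio near one.

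4. Compare sources within the full knockout. A strong preference for its own vector over parent-derived vector suggests methylation-dependent restriction. Passage the favored vector through TOP10 again. If the advantage disappears, it came from modification rather than plasmid mutation.

5. Express the methyltransferase alone in the full knockout while growing competent cells, alongside an empty-vector control. If it represses a second barrier, methylated plasmid will transform better and the knockout's own plasmid will be unaffected.

6. If these tests are positive, compare transcriptomes under the same growth conditions and search the whole genome for upregulated nucleases. Deleting the candidate from the full knockout should erase the source effect. Test direct repression using promoter reporters with and without an intact methylation site.

Reporting: Claim little restriction only if step 3 gives a ratio tightly around one with unprotected DNA. If both mutants behave alike across sources, your original comparison was adequate. Until then, state that net transformation was unchanged and the system's contribution is undetermined.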